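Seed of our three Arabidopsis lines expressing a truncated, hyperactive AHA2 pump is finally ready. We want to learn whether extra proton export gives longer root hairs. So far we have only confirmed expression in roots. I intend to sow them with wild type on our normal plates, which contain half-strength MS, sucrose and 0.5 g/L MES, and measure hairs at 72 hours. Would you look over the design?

Add a second set of plates containing 10 mM MES, and put every genotype on both sets. On your normal recipe, hyperactive roots can acidify the agar enough to stop their own hairs early. You could then conclude that the pump shortens hairs when, at a steadier pH, it lengthens them.

Use a total of 2.13 g MES monohydrate per litre, including any buffer supplied with the salts. Bring both media to pH 5.7 with KOH, and preferably balance their potassium. Keep your 72-hour endpoint throughout, and collect a few hundred lengths for each combination.

Fit genotype, buffer and their interaction to the seedling means, allowing for plate. The sign of acidification is a line that trails wild type on normal plates but equals or exceeds it on the stronger buffer.

No optimal MES concentration has been established. Confirm acid release by moving spare seedlings onto 0.006% bromocresol purple at pH 6.5 and looking for yellowing. If roots still acidify the 10 mM medium, try more MES, provided wild type remains healthy.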